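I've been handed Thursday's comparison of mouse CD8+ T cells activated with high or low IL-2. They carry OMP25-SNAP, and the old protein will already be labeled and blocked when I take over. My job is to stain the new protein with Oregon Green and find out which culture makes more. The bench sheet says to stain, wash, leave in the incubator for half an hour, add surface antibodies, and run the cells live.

That half hour in the incubator worries me. The cells will keep sending mitochondria to lysosomes, and green signal can start dropping within that time. If IL-2 changes autophagy, I could report a production difference that is really disposal. Treating both cultures identically won't protect me, because each loses label at its own rate.

I'll cross out the rest, do three cold washes, keep the antibody step brief and on ice, and run immediately. I need the cytometer booked for the moment staining ends. Tag-negative and freshly blocked tubes will tell me whether leftover dye calls for more washing.

I also want to see the loss directly. Straight after labeling, part of each culture goes back to 37°C with 20 nM bafilomycin A or vehicle, to be read at 30, 60 and 120 minutes. I expect only partial protection.

Within matched division and old-label gates, I'll subtract each time point's tag-negative median. The initial value is my best synthesis estimate, and later values divided by it give retention.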